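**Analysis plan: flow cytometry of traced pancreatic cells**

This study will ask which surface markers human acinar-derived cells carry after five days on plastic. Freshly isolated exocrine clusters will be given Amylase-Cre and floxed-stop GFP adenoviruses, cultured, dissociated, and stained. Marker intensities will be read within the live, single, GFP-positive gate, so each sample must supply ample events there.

The number of gated events depends on the transduction temperature. A night at the routine 37°C yields fewer labelled cells after warm plating than a night at 4°C, whichever instrument counts them. The effect is established, although its mechanism is not.

Sample sizes will assume that somewhat under a third of cells become labelled, with extra allowed for dissociation losses. Reporter-only samples must be dark before markers are interpreted. We will therefore refrigerate clusters overnight at 4°C with each virus at a multiplicity of 100, wash, plate immediately, and harvest after five days at 37°C.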